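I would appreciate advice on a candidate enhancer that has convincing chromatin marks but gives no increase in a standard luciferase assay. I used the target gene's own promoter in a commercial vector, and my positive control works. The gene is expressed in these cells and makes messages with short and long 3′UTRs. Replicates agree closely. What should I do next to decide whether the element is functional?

The usual next move is to try a longer fragment or another promoter, but both leave the vector's SV40 polyadenylation site in place. It processes almost every transcript, masking enhancers that raise output through better cleavage at weak sites. Keep your promoter and compare plus and minus enhancer twice, once with SV40 and once with about 100 base pairs covering the gene's proximal site in its place. A gain confined to the second pair suggests processing. How often this happens is unknown, so perturb the genomic element and quantify isoforms as well as total message, including under activating conditions.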